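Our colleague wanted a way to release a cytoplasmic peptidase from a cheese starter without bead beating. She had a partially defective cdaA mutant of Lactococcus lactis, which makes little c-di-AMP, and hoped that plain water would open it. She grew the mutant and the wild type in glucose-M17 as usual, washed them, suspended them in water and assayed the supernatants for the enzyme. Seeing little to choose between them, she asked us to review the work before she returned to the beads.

She should repeat the test after changing the last culture medium. Such mutants can withstand water when harvested from glucose-M17 or heart infusion, yet lyse when harvested from unsalted glucose-yeast extract (GY) broth. Growth probably sets their internal pressure, and washing does not erase the protection.

She can keep glucose-M17 for starters. She should dilute these 1:100 into GY, containing 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4 per liter, and grow them at 30°C to an OD600 near 0.5. An extra mutant culture with 0.2 M NaCl serves only as a rescue control and should lyse less.

Next she should wash in 0.1 M potassium phosphate, pH 6.5, with 10 mM MgSO4, wash again at one-tenth strength, add water and spin within a minute. She should assay the washes too, since enzyme may escape early.

The support for this is a few qualitative nucleic acid gels, which promise no particular enzyme yield. She should compare both media at small scale before choosing an extraction process.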